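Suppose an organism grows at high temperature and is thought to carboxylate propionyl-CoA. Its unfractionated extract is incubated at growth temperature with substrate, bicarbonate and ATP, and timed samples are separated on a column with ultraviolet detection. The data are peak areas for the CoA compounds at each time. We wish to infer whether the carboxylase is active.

The customary analysis equates the methylmalonyl-CoA peak with total product, which wrongly assumes that the thioester must survive in hot extract.

Assume instead constant synthesis v and first-order hydrolysis k. The thioester concentration P obeys dP/dt = v − kP. Starting from zero, P = (v/k)(1 − exp(−kt)). Dividing by total synthesis, vt, gives the visible fraction, (1 − exp(−kt))/(kt). With a thirty-second half-life, only about 7% is visible at ten minutes.

The remainder, vt − P, is free methylmalonate, which escapes detection at 260 nm. No mutase appears in this balance, so succinate need never form. Once P levels off, the acid accumulates at rate v, making it the first thing to seek.

Run the reaction with NaH¹³CO₃, dry stopped samples without hot acid, and derivatize with MTBSTFA for GC-MS. At methylmalonate's retention time, distinguished from succinate's with standards, subtract about 24% of m/z 289 from m/z 290. Growth in this difference, dependent on ATP and propionyl-CoA, is qualitative evidence of activity.

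Practical validation is limited, so spike your extract with thioester to measure k and confirm that the acid appears.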